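Dear colleague,

Can controls behave perfectly while a supplier decides your answer? Consider rat arteries, whose lining normally responds to flow. Euthanasia with one brand of pentobarbital nearly silences that response, while another leaves it intact, possibly through different additives. The usual test of cell health passes with both.

Or consider measuring digestion-resistant starch in wholemeal. A new lot of digestive enzyme, labelled just like the old, can double the reading, perhaps because flour interferes with it, while kit controls hold steady. Each time, the control is blind to a difference that matters to the sample.

That brings me to your project.

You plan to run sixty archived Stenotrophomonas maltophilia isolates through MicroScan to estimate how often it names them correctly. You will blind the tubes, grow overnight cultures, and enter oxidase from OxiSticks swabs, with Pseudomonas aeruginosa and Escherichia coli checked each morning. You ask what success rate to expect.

Your swab is the single brand, your morning strains are the steady controls, and your isolates are the artery or the flour. Be prepared for a sizeable minority to be misnamed, though the evidence is slight, and for the panel to look worse than it is.

For unexplained reasons, these swabs can read S. maltophilia positive where Bactident oxidase reads negative, and that entry alone can produce another non-fermenter's name. First compare both products on your controls and about ten confirmed isolates outside the sixty, and decide which will govern the entry. If you keep the swabs, confirm every positive with the second product, which preserves your blinding. Let double positives stand, recalculate overturned ones with the wells untouched, and report both success rates.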